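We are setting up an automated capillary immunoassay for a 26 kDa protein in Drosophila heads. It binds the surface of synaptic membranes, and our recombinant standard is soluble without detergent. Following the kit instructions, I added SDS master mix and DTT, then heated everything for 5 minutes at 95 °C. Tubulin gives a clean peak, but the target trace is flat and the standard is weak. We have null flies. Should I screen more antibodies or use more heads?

Test the sample heating first. Your instrument uses the same hot SDS treatment as a conventional western, and that treatment can remove the signal of even a small, soluble, membrane-associated protein. Tubulin may be unaffected. Your standard was also heated, so its weakness cannot separate heat loss from poor antibody binding.

1. Homogenize and sonicate wild-type and null heads on ice with protease inhibitors. You cannot count on heat to finish lysis or stop proteolysis.
2. Match the protein concentrations, add the reducing master mix and split each sample. Do the same with the standard.
3. Keep one set at room temperature for 10–15 minutes, and heat the other at 95 °C for 5 minutes. This is the essential comparison. With spare capillaries, add a set held at 37 °C for 10 minutes. These conditions are starting points.
4. Load equal amounts promptly in a single run, keeping the antibody dilution constant.
5. Identify the target as a peak present in wild type and missing from the null. Do not rely on apparent mass, because incompletely unfolded proteins can migrate unusually. Check that the internal size standards still resolve.
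6. Adopt the treatment with the largest specific peak. A peak found only without heating means the original trace was a false negative. If the kit's treatment does equally well, retain it.
7. If all the extracts remain blank, run an unheated membrane fraction, and spike a dilution series of standard into unheated extract to measure the detection limit. That will help you judge whether you need more material or another antibody. Meanwhile, record the protein as "not detected," which leaves its expression open.

The evidence for this loss in globular proteins is slim and comes from ordinary blots. Aggregation is a plausible but unproven cause. Your paired run will show whether heat matters for this target.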